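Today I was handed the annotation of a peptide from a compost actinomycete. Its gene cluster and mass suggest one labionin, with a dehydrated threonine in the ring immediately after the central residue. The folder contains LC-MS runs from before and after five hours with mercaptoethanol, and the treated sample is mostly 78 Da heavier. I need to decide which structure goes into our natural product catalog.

These shifts arise when a thiol adds across a dehydroamino acid's double bond. Dehydroalanine reacts readily and linear dehydrobutyrine (Dhb) poorly, so my first instinct is to enter lanthionine plus dehydroalanine. But labionin can activate the Dhb beside its quaternary carbon, probably by distorting it. The predicted structure could explain these runs perfectly well.

Above all, I need hydrolysis, derivatization and LC-MS to tell me which crosslink is present. I also want to see little fragmentation inside the ring and no +57.02 Da shift with iodoacetamide.

Then I'll repeat the labeling with 10 µM peptide and 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. At one and five hours I'll calculate f = adduct/(adduct + unreacted), assuming comparable ionization, and see whether −ln(1 − f)/t stays constant. A few tenths per hour would fit activation, though that expectation comes from just one scaffold. A linear analog containing Dhb would test it here.

If labionin is confirmed, one growing adduct won't stop me from cataloging it that way.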